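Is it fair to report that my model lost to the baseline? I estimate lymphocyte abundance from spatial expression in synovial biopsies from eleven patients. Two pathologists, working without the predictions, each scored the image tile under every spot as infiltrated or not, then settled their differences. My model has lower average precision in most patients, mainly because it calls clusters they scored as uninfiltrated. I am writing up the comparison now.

**Best answer:** Yes, report it that way.

What matters is how a spot came to be negative. When someone only circles conspicuous regions, everything else becomes negative by default, including any dense infiltrate they overlooked. A good model can then lose by finding it, and the disputed spots deserve blinded regrading alongside controls.

Your readers examined every tile and made an explicit decision without knowing your predictions. Those clusters have already been assessed, so there is no gap in coverage for another review to fill.

Use the consensus labels unchanged. Give average precision and AUROC for both models in each patient, along with the fraction of positive spots, since average precision depends on prevalence. Summarize the paired differences with a confidence interval, treating patients as the replicates. Count the extra clusters as false positives against this reference, and leave them in the scores.

For your discussion, you could check whether they border real infiltrates. Transcripts can diffuse into neighboring spots, which might explain the errors and help you improve the model.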